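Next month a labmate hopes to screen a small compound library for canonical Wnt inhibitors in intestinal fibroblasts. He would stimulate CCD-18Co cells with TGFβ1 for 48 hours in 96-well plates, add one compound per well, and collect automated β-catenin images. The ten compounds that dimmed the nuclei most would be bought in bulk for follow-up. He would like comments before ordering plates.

Ranking compounds by loss of nuclear signal is the usual approach, but it assumes the bright nuclei had active Wnt transcription to inhibit. In this line, TGFβ raises nuclear and cytoplasmic β-catenin while canonical transcription fails to increase. His best hits might simply block TGFβ signalling.

Since laboratories report different outcomes, he should settle this with a pilot. It needs vehicle, TGFβ and 5 µM CHIR-99021 in matching serum, with AXIN2 mRNA measured at 6 and 48 hours. For imaging, he should segment nuclei and whole cells, correct each compartment with secondary-only wells, and divide nuclear by cytoplasmic mean intensity, which removes any proportional overall increase. APC siRNA should lift that ratio above non-targeting siRNA, and CHIR-99021 should lift AXIN2. Otherwise, the assay needs repair.

If TGFβ induces AXIN2 and a TOP/FOP reporter agrees, he can keep it and screen for loss of that transcriptional response. If it only adds protein, he should switch to a stimulus that does induce AXIN2, and buy only compounds that suppress that induction.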